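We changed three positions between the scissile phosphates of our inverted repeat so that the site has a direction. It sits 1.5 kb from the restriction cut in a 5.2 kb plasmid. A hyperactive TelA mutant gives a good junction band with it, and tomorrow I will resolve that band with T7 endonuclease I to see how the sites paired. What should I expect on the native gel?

Be prepared for mainly 1.5 and 3.7 kb single arms, which say nothing about pairing. Perfect repeats give mostly arms, as though every strand were cut, and three asymmetric positions do not reliably prevent this. The same site can give either arms or clear two-arm products, here 3.0, 5.2 and 7.4 kb, for unknown reasons. Digest your mutant's purified symmetric and asymmetric junctions identically, alongside undigested junction and digested substrate controls. If arms dominate, try less nuclease and shorter times. Read orientation only from two-arm bands, where 3.0 and 7.4 kb mean like arms joined.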